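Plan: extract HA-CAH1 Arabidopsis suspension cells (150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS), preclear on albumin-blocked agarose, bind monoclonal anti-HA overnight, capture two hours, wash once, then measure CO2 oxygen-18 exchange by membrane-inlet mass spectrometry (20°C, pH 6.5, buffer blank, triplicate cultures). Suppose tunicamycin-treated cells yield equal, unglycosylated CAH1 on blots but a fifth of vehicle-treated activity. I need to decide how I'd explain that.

Oxygen-18 exchange responds to any carbonic anhydrase, and a buffer blank cannot reveal native enzymes surviving a single wash. Preclearing, detergent and monoclonal capture should nevertheless enrich CAH1 strongly. More importantly, similar carryover in both samples would shrink the difference. To create it, contaminants would have to supply at least four fifths of the vehicle activity and largely vanish with tunicamycin. That is unlikely, since the abundant beta-type enzymes do not enter the secretory pathway and are not N-glycosylated. Carryover could more plausibly explain some of the residual fifth, which a precipitate from untagged cells would show.

Tunicamycin also stresses the whole ER, so a poorer folding environment could contribute. However, CAH1 itself has demonstrably lost its glycans while remaining equally abundant, making a direct effect the simpler explanation. Similarly, the detergents might inactivate a fragile unglycosylated form, but that would still reflect a dependence of stability on glycosylation, although it could exaggerate the loss within cells.

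Provided the blots represent the precipitates assayed, the best explanation is that CAH1 needs N-glycosylation to reach or maintain its active conformation, with activity per unit of protein falling about fivefold without it. Impaired folding or stability is likelier than direct participation of the sugars in catalysis, which occurs at the zinc site. The remaining 20% should not be credited to unglycosylated CAH1 without the untagged control, and a glycosylation-site mutant would help separate the direct effect from general ER stress.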